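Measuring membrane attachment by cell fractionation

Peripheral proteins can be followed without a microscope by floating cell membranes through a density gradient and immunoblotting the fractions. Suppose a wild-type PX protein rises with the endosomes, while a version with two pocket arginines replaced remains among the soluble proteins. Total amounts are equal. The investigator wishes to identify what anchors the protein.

Floated endosomes carry proteins as well as lipids, so a double substitution may break either attachment. In TKS5, R42A abolishes detectable phosphoinositide binding while largely preserving MT1-MMP association and endosomal recruitment. R93A abolishes the latter two while largely preserving lipid binding.

Therefore, prepare each single mutant and measure both lipid binding and co-immunoprecipitation with that domain's candidate partners. Repeat the gradient at matched expression, dividing floated signal by total signal. A decrease supports lipid anchoring when the mutant loses lipid binding alone. The double mutant establishes only that an intact domain is needed.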